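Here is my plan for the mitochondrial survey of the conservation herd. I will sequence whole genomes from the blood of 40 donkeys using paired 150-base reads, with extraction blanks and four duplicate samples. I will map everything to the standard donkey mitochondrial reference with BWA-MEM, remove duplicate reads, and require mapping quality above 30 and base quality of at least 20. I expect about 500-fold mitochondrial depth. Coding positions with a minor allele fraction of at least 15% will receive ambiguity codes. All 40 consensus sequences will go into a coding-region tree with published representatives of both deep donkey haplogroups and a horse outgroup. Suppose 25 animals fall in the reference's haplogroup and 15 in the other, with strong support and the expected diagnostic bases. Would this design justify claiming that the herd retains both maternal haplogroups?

Your claim rests on the 15 animals that differ from the reference, so their reads need to map fairly. The two donkey haplogroups are deeply separated by the standards of one species, but their coding sequences differ on the order of one percent or less. That is a mismatch or two in a typical 150-base read, which BWA-MEM handles easily. Mapping is more awkward in the control-region repeats and where the circular genome has been cut, but your tree uses the coding region. Any pull toward the reference would also tend to hide the second haplogroup, and you would have found it anyway.

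Nuclear copies of mitochondrial DNA deserve a closer look, because you are sequencing whole genomes and giving those reads nowhere else to map. Your mapping quality filter will not reliably remove them. However, white blood cells typically carry a hundred or more mitochondrial genomes against two copies of an ordinary nuclear insertion. Such an insertion would supply only a few percent of your 500 reads at most, well below the 15% threshold. A highly repeated one might cause local ambiguity codes, but it could hardly replace the true bases with a coherent set of diagnostic ones across the coding region in 15 animals.

Could contamination supply that coherent sequence? It would have to dominate 15 blood extracts, which are rich in their own DNA, and your blanks and duplicates give you a check on a problem of that scale. Swapped labels within the herd would misassign individuals while leaving both lineages present. The distant horse outgroup might make the root uncertain, but membership comes from grouping with the published donkeys, backed by the diagnostic bases.

Finally, relatives share mitochondria, so 25 and 15 may represent only a few founding mothers. That limits what the counts say about diversity within each haplogroup, but it does not affect presence.

With that result, I would be very confident in claiming that the herd retains both maternal haplogroups. Run the survey as you describe it.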